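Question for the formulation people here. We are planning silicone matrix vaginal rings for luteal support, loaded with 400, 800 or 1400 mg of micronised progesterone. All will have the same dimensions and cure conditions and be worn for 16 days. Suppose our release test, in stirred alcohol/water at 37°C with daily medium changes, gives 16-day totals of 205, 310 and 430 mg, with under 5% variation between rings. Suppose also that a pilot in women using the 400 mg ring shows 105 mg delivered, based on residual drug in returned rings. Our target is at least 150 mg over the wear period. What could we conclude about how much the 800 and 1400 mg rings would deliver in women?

Your laboratory totals rise roughly with the square root of loading, as expected when progesterone diffuses out through a thickening layer of depleted silicone. The 400 mg ring delivered about half its laboratory total in women, and carrying that fraction forward would give about 159 and 220 mg for the higher loadings.

That calculation assumes the same step limits release in both settings. Stirred alcohol/water removes progesterone readily, whereas in the vagina this poorly soluble drug must cross a little unstirred fluid and then tissue. Extra loading shortens the path through silicone, but cannot push the concentration in that fluid above saturation.

Could something simpler explain the gap? Variation under 5% is far too small, and dimensions and cure are matched. Exhaustion doesn't fit, since 295 mg remained. Incomplete extraction from returned rings would overstate delivery. Alcohol could speed diffusion within the silicone, which would preserve proportional scaling, but silicone swells little in such mixtures, so I doubt that explains it all.

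Suppose, then, that the silicone and its surroundings act as resistances in series. With square root kinetics, releasing 105 mg takes about four days in your test, against sixteen in women. Attributing the difference to the outside barrier, and holding that barrier constant, gives roughly 120 mg for the 800 mg ring and 130 mg for the 1400 mg ring. Those are model estimates, and one loading in women cannot establish the true relationship.

So you cannot conclude that either ring reaches 150 mg, and my expectation is that both fall short. I am confident that proportional scaling is unsupported, but only moderately sure of the shortfall. Before choosing a loading, run a small 16-day wear study of the 1400 mg ring with the same residual assay, since that gives the clearest separation between the two predictions and shows whether loading alone can reach your target.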